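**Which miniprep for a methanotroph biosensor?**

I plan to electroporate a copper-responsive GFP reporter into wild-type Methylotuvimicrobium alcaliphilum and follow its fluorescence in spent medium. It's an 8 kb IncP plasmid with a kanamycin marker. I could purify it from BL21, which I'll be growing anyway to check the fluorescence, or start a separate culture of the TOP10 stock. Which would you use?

**Best answer**

Your options have identical sequences but different histories. Each host leaves its own methyl marks on DNA, and a recipient may accept one version and reject another, probably by cutting unprotected sites.

BL21 is easy to overlook here, because it has Dam but naturally lacks Dcm. Going by that genotype, I'd expect few or no colonies, and you might end up rebuilding a perfectly good sensor.

Grow the TOP10. For electroporation, M. alcaliphilum should get plasmid from a Dam⁺ Dcm⁺ host, since losing Dcm, alone or with Dam, can abolish transformation. Alongside your reporter, pulse a known replicating vector, also from TOP10, and a no-DNA control. If IncP vectors still establish poorly, the wild type's native plasmid may be competing with them. In that case consider a cured recipient, which helps conjugation and may help electroporation too.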